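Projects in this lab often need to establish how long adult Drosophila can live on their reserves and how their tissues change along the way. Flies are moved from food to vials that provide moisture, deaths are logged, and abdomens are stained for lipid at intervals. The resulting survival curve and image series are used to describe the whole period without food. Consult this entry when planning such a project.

1. **Choose the mineral base of the holidic diet.** This matters most. Water agar has no added minerals, while PBS offers mainly sodium chloride. Flies, especially females, can die prematurely on PBS, making reserves seem to last days less than they can. Consistent replicates will not expose this.

2. **Prepare the buffered agar.** For each litre, autoclave 20 g agar with about 850 mL purified water. At about 60°C, add 100 mL sterile buffer made with 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. Adding acid after autoclaving protects the gel.

3. **Supply the minerals from individual stocks to limit precipitation.** Use 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Adjust the volume and dispense. Leave out sugars, amino acids, lipids, nucleic acid precursors and vitamins. The quantities were recalled, so compare them with the standard formula.

4. **Standardise handling, since it affects survival.** Hold 15 mated females per vial at 65% humidity, renew vials every two days, and log deaths twice a day.

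5. **Budget flies for at least seven days of dissections.** Refine this with a pilot, as ten days at 29°C is the upper range. Oenocytes accumulate lipid for about three days and subsequently lose it, while small droplets appear in adjacent fat body after about day five.

6. **Validate with your strain, because the evidence is narrow.** Include PBS agar, water agar and mineral agar lacking acetic acid (about 10 kcal/L), preferably pH-matched. A gap between calorie-free media means the shorter survival is not set by reserves alone.

7. **Measure triglyceride and glycogen near death.** Smaller droplets do not establish exhaustion. Record medium, strain, sex and temperature, because the result depends on them.

Conventional media remain suitable for acute responses and matched group comparisons.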